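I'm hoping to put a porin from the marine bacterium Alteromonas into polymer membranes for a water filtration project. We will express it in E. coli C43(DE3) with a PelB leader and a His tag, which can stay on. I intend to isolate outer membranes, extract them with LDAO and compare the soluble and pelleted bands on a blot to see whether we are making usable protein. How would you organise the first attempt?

The soluble band on such a blot is protein that has passed two hurdles: it stayed with the membranes during fractionation, and it then dissolved in your detergent. A faint band can arise at either stage, even when the cells made folded porin.

Outer membranes are usually isolated with sarkosyl. With Campylobacter jejuni MOMP produced in E. coli, that leaves protein which LDAO, SB3-14 and octyl-POE fail to dissolve, whereas direct extraction of total membranes works much better. Your porin may or may not follow suit, but I would begin with the direct route.

Put unfractionated membranes into Tris-buffered saline at pH 8.0 with either 1% SB3-14 or 5% Elugent. Either is reasonable, since you need no protease step. Mix overnight in the cold and spin at 100,000 × g for an hour.

As a check, run matched sarkosyl-washed and buffer-washed aliquots through the same extraction, and blot equal proportions of washes, extracts and pellets. Leave the construct alone until you have seen the untreated result, and take a good direct extract on to nickel resin.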